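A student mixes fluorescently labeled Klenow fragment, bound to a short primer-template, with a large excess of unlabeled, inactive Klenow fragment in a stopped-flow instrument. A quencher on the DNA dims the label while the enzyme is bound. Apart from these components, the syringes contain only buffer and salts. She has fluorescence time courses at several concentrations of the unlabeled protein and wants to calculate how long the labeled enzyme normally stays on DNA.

A lifetime taken hastily from the lowest concentration could be wrong if some labeled enzyme still rebinds. The usual concentration series handles this. A deeper difficulty arises at replication forks, where inactive polymerase may stabilize a helicase and prolong the very complex being timed. These syringes contain no helicase or other partner protein, so standard chase kinetics hold.

Let B be the fraction of original complexes remaining. Each dissociates spontaneously at a constant rate k₀. Competitor at concentration c may also displace the enzyme at rate k_ex·c. Once competitor captures essentially every vacated DNA, departure is irreversible, so

dB/dt = −(k₀ + k_ex·c)B.

Integration gives B = exp(−k_obs·t), where k_obs = k₀ + k_ex·c. Because departure relieves quenching,

F(t) = F_final − A·exp(−k_obs·t).

Fit each trace, keep the concentrations at which the amplitude A has saturated, and plot k_obs against c. A flat line means that the competitor simply fills vacancies, while a rising line indicates displacement. The intercept gives the desired lifetime, 1/k₀, for this enzyme on this DNA.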